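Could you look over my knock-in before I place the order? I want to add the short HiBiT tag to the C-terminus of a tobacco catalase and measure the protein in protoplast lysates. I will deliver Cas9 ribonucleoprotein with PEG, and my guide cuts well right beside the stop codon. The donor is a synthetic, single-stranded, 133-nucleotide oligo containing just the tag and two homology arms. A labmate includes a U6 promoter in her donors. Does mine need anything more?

Your plain donor is a sensible choice. Promoters become a question with kilobase-scale donors delivered by Agrobacterium, where transcription is intended to open the donor duplex. There, U6 may help at one end and do nothing at the other, so both placements deserve a test. Your donor is a single-stranded oligo. It has no duplex to open, and U6 would need double-stranded DNA to work as a promoter anyway. Go ahead with ordinary oligo-directed editing.

1. Check that the tag sits in frame immediately before the stop codon, with about 50 nucleotides of homology on each side. Match the arms to the gene copy you want, since tobacco usually has closely related copies.

2. Make sure that insertion disrupts the guide target. If it does not, add a silent change to the PAM or seed region so that Cas9 cannot recut the edited allele.

3. Transfect one batch of healthy protoplasts with ribonucleoprotein plus donor, donor alone, ribonucleoprotein alone, and buffer. These controls establish the background for both luminescence and PCR. Repeat with at least three independent preparations.

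4. Harvest after about two days and split each sample. Assay one portion with the lytic detection reagent, subtract background, and normalize to total protein.

5. Extract DNA from the other portion and amplify with primers outside both arms, so that leftover oligo is not counted as an edit. Sequence the amplicons and divide reads with an exact insertion by all aligned reads. Report indels separately.

6. Check on a blot that the tagged protein has the expected size. Because a C-terminal tag can disturb catalase import into peroxisomes, check localization before drawing biological conclusions.

If precise insertions are scarce, look first at protoplast viability, delivery efficiency and oligo dose, and consider ordering the complementary strand.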